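A budding yeast mutant that lyses at 37°C, is rescued by 10% sorbitol, is sensitive to 5 ng/ml caspofungin and has constitutively phosphorylated Mpk1 looks like a wall biogenesis mutant. You would expect Zymolyase to digest it quickly. Yet diploid Saccharomyces cerevisiae S288c lacking both RGC1 and RGC2 has all these phenotypes and lyses more slowly than wild type in Zymolyase.

The cause of its heat-induced lysis, wall stress signaling and caspofungin sensitivity is retained glycerol. Export through the Fps1 channel is impaired, and unstressed cells hold several times the normal amount. Deleting both GPD1 and GPD2 blocks glycerol synthesis and relieves all three phenotypes, whereas neither deletion alone suppresses lysis. Overexpressing FPS1 also suppresses lysis.

The likely explanation is that glycerol raises turgor, the cell fortifies its wall in response, and caspofungin prevents that fortification. This mechanism isn't proven, and the wall could instead be harder to digest but mechanically weaker.

High glycerol and temperature sensitivity also occur in fps1Δ, while single rgc deletions in this diploid grow at 37°C. How often glycerol explains such phenotypes in other mutants, strain backgrounds or fungi isn't established. Wall or signaling defects remain the right leads when glycerol is normal.

For a mutant with these phenotypes, first measure intracellular glycerol in unstressed log-phase cells grown in YPD, normalized to A600, beside wild type and with fps1Δ as the positive control. Also wash cells grown at 30°C, resuspend them in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and follow A600 beside wild type and no-enzyme controls. Read that result as digestibility rather than strength.

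If glycerol is several-fold high, delete both GPD1 and GPD2 and retest lysis, Mpk1 phosphorylation and caspofungin sensitivity. This test works in homozygous rgc1Δ rgc2Δ diploids. Don't rely on suppression alone, since these deletions might also rescue a true wall mutant. Give a known wall mutant the same deletions as a control.

Epistasis and transport assays can then trace high glycerol to Fps1. Deleting RGC1 and RGC2 adds nothing to the fps1Δ growth defect near 34.5°C. The rgc1Δ rgc2Δ mutant also retains labeled glycerol after hypo-osmotic shock and resists 10 mM arsenite, which enters through Fps1.

Sorbitol rescue, caspofungin sensitivity and active Mpk1 show that a wall is under stress without showing why. Do not assign the gene to wall biogenesis on those phenotypes until you have measured glycerol.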